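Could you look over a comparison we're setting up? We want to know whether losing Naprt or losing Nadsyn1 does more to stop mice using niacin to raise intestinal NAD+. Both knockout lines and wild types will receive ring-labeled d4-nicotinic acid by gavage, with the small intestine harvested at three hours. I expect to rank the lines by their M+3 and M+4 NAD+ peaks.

Without Nadsyn1, mouse small intestine answers labeled nicotinic acid with a rise in unlabeled NAD+. Your ranking could therefore make a responsive line look completely blocked.

Give all three genotypes their own saline controls. Quantify M+0 through M+4 per tissue weight against standards, correcting for natural abundance. For each line, take dosed minus saline means for unlabeled, labeled and total NAD+, with confidence intervals. Treat the isotope split as a clue to the route rather than identification of an enzyme, and rank the lines by how much their total NAD+ increases.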